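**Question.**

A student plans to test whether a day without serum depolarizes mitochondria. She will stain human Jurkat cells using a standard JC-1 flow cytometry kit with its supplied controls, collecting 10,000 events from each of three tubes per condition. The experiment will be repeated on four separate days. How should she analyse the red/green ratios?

**Model answer.** The analysis treats a colour ratio as a measure of voltage, which is sound only where the relationship between them is established. Elsewhere, replication may simply reinforce a misreading. In the alga *Prototheca wickerhamii*, for example, the depolarizing agent CCCP can raise the ratio, so a rise cannot be taken as hyperpolarization.

Jurkat cells, however, are a textbook system for JC-1, in which depolarization reduces the red aggregates and lowers the ratio. The conventional reading applies.

She should average the tubes within each day, divide the starved ratio by the fed ratio, and test the four log fold changes against zero. Her sample size is four, and a consistent fall supports depolarization.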